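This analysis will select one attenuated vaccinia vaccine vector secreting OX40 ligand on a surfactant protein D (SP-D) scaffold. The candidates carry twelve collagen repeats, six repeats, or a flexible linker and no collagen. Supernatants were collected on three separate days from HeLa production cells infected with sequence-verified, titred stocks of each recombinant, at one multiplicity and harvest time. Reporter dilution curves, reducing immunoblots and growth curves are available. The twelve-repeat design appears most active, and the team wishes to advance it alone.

Basis for selection. An SP-D ranking needs further confirmation when it comes from plasmids transfected into infected cells, because collagen-containing designs can lead in that setting and then express poorly from the viral genome. These supernatants came from the recombinants themselves, in production cells. Any effect of genomic expression is already in the measurements, so the ranking will be used directly.

Primary analysis. We will subtract background and interpolate the dilution factor at which each supernatant gives one fixed, unsaturated reporter signal. Ratios between designs will be calculated within each day and summarised by their geometric mean and range. Activity will be reported per volume, without dividing by protein concentration, since both yield and potency contribute to what the vector delivers.

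Supporting analyses. The immunoblots will be used to describe relative secretion. Growth curves will be compared with that of the empty vector.

Decision rule. The twelve-repeat vector will advance alone if its lead is reproducible across days and it replicates normally. No additional constructs are required.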